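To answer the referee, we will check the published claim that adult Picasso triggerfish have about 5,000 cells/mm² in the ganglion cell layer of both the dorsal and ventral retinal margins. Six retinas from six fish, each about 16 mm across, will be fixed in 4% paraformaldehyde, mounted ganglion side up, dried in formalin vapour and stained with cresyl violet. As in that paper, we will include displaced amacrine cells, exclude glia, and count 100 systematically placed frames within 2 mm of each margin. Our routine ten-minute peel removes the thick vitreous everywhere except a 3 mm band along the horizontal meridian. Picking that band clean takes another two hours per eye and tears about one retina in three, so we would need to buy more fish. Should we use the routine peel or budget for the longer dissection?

What matters is whether the vitreous you leave can affect the places you count. On a retina 16 mm across, the dorsal and ventral edges lie about 8 mm from the horizontal meridian, so your frames lie roughly 6 to 8 mm from it. The band extends only 1.5 mm to either side, leaving about 4.5 mm of clearance. Even 45° around the rim, the inner edge of your sampling zone is more than 2.5 mm clear. The band meets the margin only at the nasal and temporal ends, which are outside the claim.

Could it reach your frames during processing? After fixation it is an attached gel, and with the ganglion side up it is not trapped between the retina and the slide. Drying should collapse it where it sits, rather than spread it over several millimetres. It could alter shrinkage locally, but the margins adhere to the slide independently and have been peeled clean. In cresyl violet, it may take up dye or keep stain from the cells beneath it, which would matter for a central count or a whole-retina total. You need neither, and it will not deplete a staining bath or obscure distant frames.

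The peel itself might lift some cells, but the longer dissection treats the margins in the same way, so it offers no protection against that. Your inclusion of displaced amacrine cells and exclusion of glia match the paper, so the comparison is also like for like.

Picking the band clean would add at least twelve hours and tear about two of your six retinas, requiring around nine fish to get six intact mounts. Those tears could also run into the margins you need, all to expose tissue you will not count.

Use the routine peel on the six retinas as planned. I am confident that the longer dissection would not improve your answer to the referee.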